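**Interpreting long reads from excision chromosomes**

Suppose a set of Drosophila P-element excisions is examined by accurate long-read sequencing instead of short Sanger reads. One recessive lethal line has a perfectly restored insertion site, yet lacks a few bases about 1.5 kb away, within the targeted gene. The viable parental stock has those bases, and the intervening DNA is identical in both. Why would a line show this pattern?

First cross the line and its parent to a spanning deficiency, because a restored site does not exclude an allele of the gene. Lethal excisions can carry tiny indels at this distance, though the evidence rests on one insertion at *acal*. The reason is unsettled. They may arise during excision repair and cause death, or be incidental to another nearby lesion. If only the excision fails to complement, keep it, compare the whole gene and flanks with the parent, and treat the indel as a candidate once independent PCR confirms it.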